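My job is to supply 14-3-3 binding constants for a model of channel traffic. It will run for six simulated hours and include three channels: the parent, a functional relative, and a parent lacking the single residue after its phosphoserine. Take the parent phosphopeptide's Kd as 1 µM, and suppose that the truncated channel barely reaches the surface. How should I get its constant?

I would be tempted to tune one number until it explained everything that an alteration does. But processes that depend on the same component get damaged together, and a single fitted number absorbs all that damage. Network modellers meet this when they shuffle learned connections. They also upset each neuron's supply of inhibition, probably destabilising activity, and so overrate the learned wiring.

My deleted residue serves both 14-3-3 and the kinase. Fitting Kd to surface delivery would bury missing phosphate inside the binding constant, perhaps inflating it tenfold or more. The model would then wrongly deny that better phosphorylation could improve binding.

Despite its knockout appearance, this truncation costs the fully phosphorylated tail only about 3- to 23-fold in affinity for most isoforms. It can even bind more tightly than a functional relative, so I must measure my relative's Kd too. I will therefore enter 3 to 25 µM, scaled from its own parent, pending a peptide titration. Occupancy will be f × P/(Kd + P), where P is the concentration of 14-3-3, in excess. The phosphorylated fraction, f, needs its own measurement for each channel, using phosphate-affinity gels of cell extracts.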